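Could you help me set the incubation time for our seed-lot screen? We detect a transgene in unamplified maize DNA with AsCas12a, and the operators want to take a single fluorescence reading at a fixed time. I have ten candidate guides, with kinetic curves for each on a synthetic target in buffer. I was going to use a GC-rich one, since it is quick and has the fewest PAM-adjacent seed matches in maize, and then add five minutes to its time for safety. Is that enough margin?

Settle the guide first, because five minutes may not cover the delay in maize DNA. Cas12a pauses at decoys, which carry a PAM and a matching seed. Even with equal decoy counts, one guide may barely slow while another takes several times longer. Your low count gives little assurance.

Start by scoring the eight PAM-proximal spacer bases of each guide RNA for purines, GC and uracil. Shortlist those with at least five purines, then favor low GC supplied by adenine. Drop pyrimidine-rich seeds, above all those full of uracil. Use your counts as a secondary check, particularly for maize's abundant repeats.

Next, run the shortlist and your current favorite in triplicate, with and without transgene-free maize DNA at the screening concentration. Subtract no-target controls and find the time to half plateau. Take the guide with the shortest time in maize DNA.

Finally, set the reading time from that guide's curves in maize DNA, using the lowest transgene level you must catch. The composition rule comes from synthetic DNA and nanomolar target, so confirm that your weakest positives separate from blanks.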